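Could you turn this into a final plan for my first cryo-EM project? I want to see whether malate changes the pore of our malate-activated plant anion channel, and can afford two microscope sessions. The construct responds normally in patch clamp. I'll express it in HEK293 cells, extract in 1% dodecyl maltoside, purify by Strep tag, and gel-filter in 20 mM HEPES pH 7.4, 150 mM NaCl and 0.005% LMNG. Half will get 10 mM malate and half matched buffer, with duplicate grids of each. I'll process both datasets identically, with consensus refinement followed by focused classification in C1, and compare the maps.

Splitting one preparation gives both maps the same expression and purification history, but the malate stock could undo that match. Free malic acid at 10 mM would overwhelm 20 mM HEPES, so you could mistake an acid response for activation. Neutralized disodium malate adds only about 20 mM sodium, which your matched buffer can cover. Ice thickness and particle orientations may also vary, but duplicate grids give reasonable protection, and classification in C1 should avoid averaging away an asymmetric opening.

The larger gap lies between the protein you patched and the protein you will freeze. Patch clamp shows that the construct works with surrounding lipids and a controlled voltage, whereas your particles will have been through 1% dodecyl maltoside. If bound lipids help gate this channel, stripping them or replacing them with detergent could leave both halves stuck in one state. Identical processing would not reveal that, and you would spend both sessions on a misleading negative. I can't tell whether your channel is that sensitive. Before changing the recipe on that doubt, I would ask whether anything in it resembles the ligand you are testing. Malate is a dicarboxylate and probably binds positively charged residues. Both of your detergents are neutral maltosides, so neither is an obvious rival for such a site. The usual stabilizing supplement, cholesteryl hemisuccinate, does carry a carboxylate and collects in micelles, so adding it could create an ambiguity you currently avoid. You have reported no instability that would justify taking that chance.

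Keep the plan, extracting in 1% dodecyl maltoside, purifying by Strep tag and gel-filtering in your stated LMNG buffer. Concentrate and split the protein, then give one half 10 mM malate from a stock neutralized to pH 7.4 and the other sodium-matched buffer. Freeze duplicate grids, give each condition one session, and run the same consensus refinement and focused C1 classification on both. A well-resolved pore difference would support a malate effect, while matching maps would mean only that none was seen in detergent without voltage.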